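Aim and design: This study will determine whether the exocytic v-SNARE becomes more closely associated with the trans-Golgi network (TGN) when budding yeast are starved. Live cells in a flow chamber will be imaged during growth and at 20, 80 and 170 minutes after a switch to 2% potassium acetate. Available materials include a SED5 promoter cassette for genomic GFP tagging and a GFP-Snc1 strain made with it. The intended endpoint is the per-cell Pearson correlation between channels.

Reporters: The primary analysis will use GFP-Snc2, tagged once at its N-terminus at its own locus with the SED5 cassette. Snc1 will serve only as a comparator. At this expression level it loses its foci in nearly all starved cells, so its correlation would miss the v-SNARE pool that Snc2 reveals. The TGN will be marked with the integral membrane fusion Drs2-3xmCherry, because starvation can displace peripheral proteins.

Analysis: At each time, we will first report the fraction of cells with foci in each channel. We will then calculate correlations within cells that have both, stating how many were excluded. Whole-cell stacks will be collected about every ten seconds because overlap fluctuates.

Interpretation: We expect Drs2 to condense into roughly one to three larger foci. Snc2 and Drs2 are each known to overlap Tlg2, but their direct overlap must be confirmed here. Diffuse Snc1 will not be taken to mean that Snc1 is inactive. These expectations rest on one background and one medium, and the promoter only approximates native expression.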